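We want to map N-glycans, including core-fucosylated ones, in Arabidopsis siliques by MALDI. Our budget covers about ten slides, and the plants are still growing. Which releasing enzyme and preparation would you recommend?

I'd use PNGase H+ on formalin-fixed paraffin sections, as unfixed frozen plant sections can give little or no signal. Most complex Arabidopsis N-glycans carry core α1,3-fucose, which blocks PNGase F, and PNGase A works poorly on intact proteins. Check supply now, and allow for optimisation, as H+ is less established for imaging.

Tag flowers to match ages. Trim the silique ends, vacuum infiltrate with 4% formaldehyde, fix overnight at 4 °C and embed several per block. Mount 7 µm longitudinal sections on polylysine-coated slides (ITO if your instrument requires it). Bake for an hour at 60 °C, dewax, rehydrate and steam for 30 minutes in 10 mM citraconic buffer, pH 3. Dry in a desiccator without a water rinse, keeping the tissue acidic for H+. This preparation may not suit every tissue, so check your first slide before using the rest.

Spray desalted enzyme, starting near 0.1 mg/mL at its recommended pH, usually 2.5 to 3.5. Incubate in a humid chamber at 37 °C, then spray 7 mg/mL CHCA in 50% acetonitrile with 0.1% TFA. Image in positive mode at 30 to 50 µm, looking for the fucosylated sodium adduct at m/z 1211.42.

Spend three slides comparing digestion times from two hours to overnight, five on replicates and keep two spare. Give each a denatured horseradish peroxidase spot and a section masked from enzyme.

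If H+ is unavailable, image with PNGase F and profile the fucosylated glycans from dissected tissue using pepsin followed by PNGase A. Freeze spare siliques for this.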